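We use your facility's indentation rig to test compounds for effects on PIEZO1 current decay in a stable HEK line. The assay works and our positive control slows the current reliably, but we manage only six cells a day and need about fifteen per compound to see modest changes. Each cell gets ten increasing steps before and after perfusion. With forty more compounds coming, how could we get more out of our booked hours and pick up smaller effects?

For smaller effects, I'd try cell-attached pressure clamp as the primary assay. A poked cell relaxes under the probe, so channels probably close as force fades, which can hide even strongly impaired inactivation however many cells you record. This may not hold in every setup, so first compare both methods using vehicle and a low dose of your positive control. Use a high potassium bath, hold at −60 mV and measure end-of-step current relative to peak during 500 ms steps at −50 to −60 mmHg. Put poorly permeant compounds in the pipette, with separate vehicle patches.

Either way, stop giving every compound fifteen cells. Forty compounds at your current rate is 100 rig days, so screening in stages will save the most. Time a typical day to see whether the hours go on recording, setup or lost cells. If you keep poking:

- Replace the two ladders with one brief search for a depth giving a solid, submaximal current. Give three to five pokes at that depth, about 10 to 20 seconds apart, before and after compound. Averaging matched responses gives a better decay estimate, and fewer deep pokes should lose fewer cells.

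- Use a local perfusion outlet so that exchange takes seconds. Take a fresh coverslip after each compound unless you have shown that it washes out.

- Analyse each cell's after-to-before ratio of tau on a log scale, against interleaved vehicle controls with identical timing, since decay drifts during recording. Also measure late current relative to peak, which catches effects that tau misses. Keep voltage, temperature and series resistance consistent.

- Screen four or five cells per compound at the highest clean, soluble concentration, then confirm the best quarter on fresh cells. That is roughly 350 cells plus controls instead of 600. Keep the first cutoff lenient, because modest effects can be missed at this stage. Negatives also need pressure clamp before you rule out an effect on inactivation.

- Pull pipettes, prepare dilutions and plate sparse coverslips before your slot, staggering dishes so the next is always ready.

Before shortening the protocol, subsample your existing recordings to see which depths give the least variable ratios. Then spend two days testing it with the same controls. Reducing the standard deviation by 30% roughly halves the cells you need.

If that is still too slow, automated patch clamp with mechanical stimulation is worth outsourcing. A Yoda1 calcium plate assay can cheaply prioritise compounds, but it can miss those that only alter decay, so I wouldn't discard any on that basis alone.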